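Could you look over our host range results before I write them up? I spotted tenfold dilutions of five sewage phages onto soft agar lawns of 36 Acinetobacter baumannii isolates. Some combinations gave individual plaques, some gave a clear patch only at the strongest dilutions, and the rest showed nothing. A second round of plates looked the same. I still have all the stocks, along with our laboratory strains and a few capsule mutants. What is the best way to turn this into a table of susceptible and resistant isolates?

Enter the combinations with individual plaques as hosts, and leave the others open. In A. baumannii, a phage can multiply in broth on an isolate whose lawn it never marks, and a clear patch can arise with or without multiplication. Your second round shared the first round's bias. Settle the open combinations by passage in liquid.

1. Find an indicator for each phage, meaning a strain on which it gives countable plaques. This matters most, because plating back onto the test isolate could hide any progeny. The propagation host may not serve, so try your capsule mutants too.
2. Dilute an overnight culture of each test isolate 1:100 into 6 ml LB, add phage to about 10^4 PFU/ml, and shake at 37°C in triplicate.
3. Alongside, run phage with a known host, phage alone to measure carryover, and bacteria alone to reveal prophages or inhibitors that affect the indicator.
4. Grow for three days, transferring 1:100 into fresh LB after days one and two.
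5. Sample before each transfer and at the end. Filter out the cells, or use chloroform if the phage tolerates it, and titre on the indicator.
6. Compare with dilution alone. After k transfers, at most P0/100^k of the starting titre P0 remains. Here that is about 1 PFU/ml, while a 5 µl spot detects 200 PFU/ml.

Write "replicates in liquid" if phage stays detectable and well above carryover with clean controls. Write "no infection detected" if it vanishes but thrives on the known host. Repeat late or single-flask increases from the original stock, since they may reflect phage mutants. Give agar and broth separate columns.

If treatment is the aim, also compare OD600 with and without phage at a multiplicity of infection of 1, using only readings before clumping, roughly the first ten hours. That measures suppression. An unchanged curve cannot exclude replication, and replication alone does not show therapeutic value.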